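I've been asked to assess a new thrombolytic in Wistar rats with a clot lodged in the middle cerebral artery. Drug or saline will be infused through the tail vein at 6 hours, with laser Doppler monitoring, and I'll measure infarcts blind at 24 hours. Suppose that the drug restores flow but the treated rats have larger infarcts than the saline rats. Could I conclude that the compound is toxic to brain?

My treatment would do two things: expose the animal to a compound, and end a long-standing insult. Whenever controls get neither, harm from the ending is indistinguishable from harm from the agent. Being too late to help doesn't guarantee that a reversal is harmless.

Saline rats will generally stay blocked, so only my treated rats would get late reflow. I could condemn the molecule for something that any means of opening the artery would do.

A lasting blockage isn't necessarily the worst outcome. In spontaneously hypertensive rats, loosening a snare at 6 hours can produce about 1.5 times the permanent infarct, though loosening it at 2 to 4 hours merely matches it. Reports from other labs conflict, and for Wistars with clots this is only a suspicion.

So I couldn't claim toxicity yet. I'll add a mechanical occlusion experiment in Wistars, with permanent occlusion, vehicle with reopening, and drug with reopening, timed to match clot lysis. I'll verify reflow and measure everything 24 hours after onset. The first two groups should reveal any overshoot, and I'll judge toxicity from the last two.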